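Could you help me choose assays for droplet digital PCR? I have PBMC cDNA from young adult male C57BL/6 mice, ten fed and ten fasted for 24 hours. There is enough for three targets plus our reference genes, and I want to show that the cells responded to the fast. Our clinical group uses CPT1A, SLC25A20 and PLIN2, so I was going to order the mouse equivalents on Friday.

Order Srebf1, Insig1 and Scd1 instead. Your clinical group's PPARα targets rise in fasting human PBMCs, but in mice at 24 hours, Cpt1a and Slc25a20 show no clear rise and Plin2 falls. A successful fast would look like a failure.

Falling insulin represses the SREBP-1 pathway, so all three replacements should decrease. Normalize each target's copies to your reference genes, divide the fasted group mean by the fed mean, and look for ratios below one. Results differ between laboratories, so check these directions in a few samples per group first.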